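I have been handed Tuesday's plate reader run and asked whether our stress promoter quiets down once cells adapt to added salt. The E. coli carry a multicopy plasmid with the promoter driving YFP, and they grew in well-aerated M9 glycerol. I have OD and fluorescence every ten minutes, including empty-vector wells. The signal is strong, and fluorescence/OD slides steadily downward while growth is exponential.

Could the reporter be producing this slide? That is a concern with the flavin-binding proteins EcFbFP and PpFbFP, which can fade under a steady promoter when heavily expressed in minimal medium, partly through degradation and perhaps through flavin shortage. But this plasmid encodes YFP, which makes its own chromophore and has the oxygen it needs. The ordinary analysis will do. I will subtract the empty-vector fluorescence/OD, plot the replicates across exponential growth, and report that expression from the promoter subsides as the cells adapt.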